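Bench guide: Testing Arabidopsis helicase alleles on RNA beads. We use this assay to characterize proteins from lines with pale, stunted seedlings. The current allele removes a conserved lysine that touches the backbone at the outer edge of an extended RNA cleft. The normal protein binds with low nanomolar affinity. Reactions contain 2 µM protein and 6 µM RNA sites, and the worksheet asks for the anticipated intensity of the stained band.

1. Count the contacts that remain. With most of the cleft intact, anticipate a nearly normal band, however sick the seedlings are.

2. Compare concentrations with Kd. At least 4 µM sites stay free, and occupancy is free sites/(free sites + Kd), so even a weakened Kd of 100 nM gives over 95% binding.

3. Keep washes short and equal, because faster dissociation can still reduce recovery.

4. Verify affinity by titrating protein against trace RNA. Matching bands can conceal a loss, and this guidance has not held in every lab.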